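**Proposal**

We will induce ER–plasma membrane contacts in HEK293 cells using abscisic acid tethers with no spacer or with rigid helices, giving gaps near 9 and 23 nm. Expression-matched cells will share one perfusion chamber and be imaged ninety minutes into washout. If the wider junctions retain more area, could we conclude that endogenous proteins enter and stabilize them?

**Review**

Unequal drug removal is unlikely, since both populations share a chamber.

However, the comparison treats the length of a fastener as affecting only the room beneath it. When many fasteners join two surfaces, lengthening them may also strengthen the joint, probably because more can find partners.

Your helices could therefore produce the anticipated result without help, and you would credit cellular proteins with a property of the construct.

Longer rigid spacers are already known to give faster-forming, larger contacts that dissolve more slowly and leave a higher plateau, although local concentration would suggest the reverse. The cause is unsettled, so extra area at ninety minutes cannot establish a stabilizer.

Please replace that snapshot with a time course of several hours, since even spacer-free contacts have a washout half-time near an hour. Fit a free plateau, and report half-time and residual fraction for each tether. Then deplete a candidate protein and ask whether those values change with spacer length held constant.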